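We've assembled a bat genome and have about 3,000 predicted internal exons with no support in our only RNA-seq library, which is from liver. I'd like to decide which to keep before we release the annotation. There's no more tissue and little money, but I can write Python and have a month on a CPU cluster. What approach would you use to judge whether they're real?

I'd combine comparative evidence with other people's RNA-seq. Absence from liver says little by itself, so first check each host gene's coverage. An exon skipped by many junction reads is suspect, though possibly tissue specific, whereas one in a silent gene is simply untested.

Search the SRA for your species and its relatives, favouring brain and testis. Align reads to their own genome with STAR in two-pass mode, transfer the junctions, and look for a few unique reads supporting each end.

Next, align your assembly to human and several good bat genomes, such as those from Bat1K, and run TOGA, or use miniprot with their proteins for a quicker pass. Look for conserved splice sites, an intact reading frame and an excess of synonymous changes. Flag repeat overlaps, since transposons are a common source of false exons.

For the remainder, run SpliceAI with 5 kb of context on each side, which is manageable on CPUs. It's human trained, so set cutoffs using your liver-supported exons and matched intronic decoys.

Keep exons with junction support or clear coding conservation, label those with only good splice scores as low confidence, and move the rest to a supplementary track. Inspect about fifty in a browser, and check that each removal preserves the gene's reading frame.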